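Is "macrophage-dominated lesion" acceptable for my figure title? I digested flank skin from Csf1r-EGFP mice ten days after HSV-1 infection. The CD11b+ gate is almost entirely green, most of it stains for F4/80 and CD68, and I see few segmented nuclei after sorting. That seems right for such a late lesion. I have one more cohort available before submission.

Use that cohort to stain Ly6G and Ly6C before choosing the title. Virus-infected skin can contain Ly6G+ cells with every feature you list, although they are probably not monocyte-derived. They can also build up after monocytes and dominate by day ten, so the age of the lesion offers no reassurance.

Choose clone 1A8, since RB6-8C5 also binds Ly6C. Remove doublets and CD19+, CD90+ and NK1.1+ events, then divide CD11b+ cells into Ly6C+Ly6G− and Ly6C+Ly6G+ subsets. Assess your existing markers within each using fluorescence-minus-one controls. Include an early harvest to catch any switch. Ideally, also infect separate CX3CR1-GFP mice, in which a GFP-negative subset is unlikely to come from monocytes.

Your title requires most cells to be Ly6G−, and even that fraction may include dendritic cells and eosinophils. The full overlap is documented in just one viral model, so Ly6G+ cells may turn out to be rare in your flanks. For now, write "CD11b+ myeloid infiltrate" and list the features in the legend.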